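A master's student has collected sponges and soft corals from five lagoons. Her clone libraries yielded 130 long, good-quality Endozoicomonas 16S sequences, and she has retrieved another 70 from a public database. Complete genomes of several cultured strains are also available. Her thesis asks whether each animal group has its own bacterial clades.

Question 1: Why might a tree of all 200 sequences mislead her?

Answer: One Endozoicomonas cell can contain divergent 16S paralogs, and each clone represents only one. Branches may therefore reflect gene copies, inflating diversity and inventing or masking host specificity, even with strong bootstrap support.

Question 2: How should she decide which sequences belong together?

Answer: She should compare the genomes' individual copies and identify within-strain differences that recur in blocks across strains. She then classifies both her own and the public sequences by those blocks, excludes uncertain ones, and realigns each well-represented type separately. A sizable minority, possibly a third, may lie outside the main type, so she should count what each host loses.

Question 3: Suppose two fully resolved trees of one type have 123 tips, and 160 splits occur in only one tree. What follows?

Answer: The relative Robinson–Foulds distance is 160 divided by 2(123 − 3), or about 0.67. Such disagreement is realistic after filtering. Her claims should rest on clades common to parsimony, likelihood, and Bayesian trees, although shared bias remains possible.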